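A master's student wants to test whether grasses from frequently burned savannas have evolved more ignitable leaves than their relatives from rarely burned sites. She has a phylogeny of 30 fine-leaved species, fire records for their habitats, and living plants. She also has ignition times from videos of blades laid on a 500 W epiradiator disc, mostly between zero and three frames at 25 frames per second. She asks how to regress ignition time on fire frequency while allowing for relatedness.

**1. Her delays last about a tenth of a second at most. What does that reveal?**

Ignition is as quick as sample placement. Fine blades touching such a hot disc can flame immediately, so the remaining variation largely reflects handling. A regression could show no association with fire history even if the leaves really differ. Allowing for relatedness cannot recover information that was never measured, and more replicates or faster video are unlikely to do so.

**2. How can she obtain a trait worth modelling?**

Above all, she must weaken the heating by moving the samples onto 2-mm wire mesh about 1 cm clear of the disc. A thermocouple at the empty mesh should show 370–400 °C, with vertical airflow held at 0.1 m/s. Each sample should contain 0.2 g of leaf in 2-cm sections.

Because these values have not been widely verified, she should pilot her driest, finest leaves and her wettest, thickest ones. She raises the mesh if the first ignite immediately and lowers it if the second only smoulder. She then fixes the height and sets replication from the pilot variance.

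Every plant supplies fresh leaves, kept sealed for no more than 48 hours, and leaves dried at 70 °C for at least 48 hours. Weighing before and after drying gives moisture as (fresh mass − dry mass)/dry mass. Delay is the frame count from placement to first flame divided by 25, and should be on the order of 1–4 s.

**3. How should she then address the evolutionary question?**

After confirming that delays no longer crowd the timing limit, she can fit separate phylogenetic regressions for fresh and dry leaves. Fresh minus dry delay gives the moisture effect. An association found only in fresh material may reflect water content at collection. Neither regression tells her how long or how fast whole plants burn.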